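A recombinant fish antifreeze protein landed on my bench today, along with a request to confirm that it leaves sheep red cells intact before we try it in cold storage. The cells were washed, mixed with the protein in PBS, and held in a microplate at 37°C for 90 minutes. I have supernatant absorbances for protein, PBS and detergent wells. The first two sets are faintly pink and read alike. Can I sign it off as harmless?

Washed red cells can lyse appreciably in plain PBS, and added protein can protect them. Our protein could be preventing that background while causing lysis of its own, so a tie with PBS cannot clear it. I need a zero that also contains protein.

I'll repeat the plate with bovine serum albumin (BSA) in the same buffer, matched by molarity and, since the sizes differ greatly, also by mass. From the absorbances, percent hemolysis is 100 × (A_test − A_BSA) / (A_detergent − A_BSA). I'll list PBS separately.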